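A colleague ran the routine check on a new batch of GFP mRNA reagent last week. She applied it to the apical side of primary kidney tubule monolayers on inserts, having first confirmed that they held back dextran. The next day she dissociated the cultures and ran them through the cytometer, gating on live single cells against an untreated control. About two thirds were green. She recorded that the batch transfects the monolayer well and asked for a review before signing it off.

Her reading is sound, and flow cytometry suits this job.

The time to distrust a pooled count is when apical dosing yields around 1% positives or fewer. Primary cultures can carry a scattering of unpolarized cells on top of a sheet that still blocks dextran, and those few cells can then supply the entire signal. In that case each positive has to be located in confocal side views, with integrated and overlying cells counted separately. Untreated inserts, earlier samples and washes then help to show whether the upper cells were expelled from the sheet.

Here, about two thirds of the cells are green, which is far more than a scattering on the surface could supply. Even supposing that one cell in twenty lay on top and all of those were positive, the fraction within the sheet would be (0.67 − 0.05) / 0.95, or about 65%. Her conclusion would be the same.

She should record the cytometry percentage with its variation between inserts and sign off the batch. No additional imaging is needed.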